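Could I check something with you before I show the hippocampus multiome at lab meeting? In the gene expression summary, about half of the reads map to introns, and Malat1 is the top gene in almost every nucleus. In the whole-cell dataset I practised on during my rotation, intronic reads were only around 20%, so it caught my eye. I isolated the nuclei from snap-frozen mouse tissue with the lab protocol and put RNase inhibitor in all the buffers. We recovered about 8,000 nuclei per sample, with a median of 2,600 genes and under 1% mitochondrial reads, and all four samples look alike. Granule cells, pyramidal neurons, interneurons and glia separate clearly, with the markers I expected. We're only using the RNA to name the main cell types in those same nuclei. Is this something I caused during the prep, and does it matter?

You didn't cause this, and it doesn't matter for naming your cell types. Nuclei are rich in transcripts that haven't finished splicing, so around half intronic reads is normal, especially in brain, where many genes are very long. Your rotation dataset included cytoplasm, which is full of spliced mRNA. Malat1 is an abundant RNA that stays in the nucleus, so it usually tops the list.

Your other numbers point to a good prep. A median of 2,600 genes is healthy, under 1% mitochondrial reads suggests little cytoplasmic carryover, and all four samples agree and give the expected populations. Keep the intronic reads in your counts, as Cell Ranger ARC does by default, because they are real signal.

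For lab meeting, show the UMAP with a marker dot plot. If anyone asks, you can say, "These are nuclei, so high intronic content and Malat1 are expected."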